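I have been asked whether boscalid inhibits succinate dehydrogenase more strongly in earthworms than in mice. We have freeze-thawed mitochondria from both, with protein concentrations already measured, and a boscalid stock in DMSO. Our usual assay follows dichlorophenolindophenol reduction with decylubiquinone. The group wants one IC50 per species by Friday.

Added decylubiquinone would compete with boscalid, inflating the IC50s, perhaps unequally between species. I will leave it out and measure succinate:cytochrome c reductase at 550 nm, with cyanide and rotenone present, so the membranes use their own quinone. Before titrating, I will dilute both preparations to the same uninhibited succinate dehydrogenase activity, which equal protein does not guarantee. This readout also needs complex III, so I will repeat each titration with 20 mM glycerol-3-phosphate replacing succinate, still without added quinone. A much higher IC50 there points to succinate dehydrogenase, while a similar one means complex III may contribute.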